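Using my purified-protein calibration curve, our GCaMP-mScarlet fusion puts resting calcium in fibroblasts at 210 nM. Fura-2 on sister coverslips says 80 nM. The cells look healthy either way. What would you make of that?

I'd believe the Fura-2 for now. A resting level of 80 nM is typical for fibroblasts, and 210 nM most likely means that your purified-protein curve doesn't transfer to cells. Near the bottom of the GCaMP curve, a modest offset in ratio can move the estimate a long way.

These are the causes I'd consider, in order:

- The green/red ratio may be scaled differently. Incomplete mScarlet maturation, red bleaching or cleavage of the fusion can all change it, as will calibrating on different optics. Measuring the endpoints in cells corrects for much of this.
- The sensor may behave differently in cytosol. Magnesium binds calmodulin and can brighten calcium-free GCaMP without changing its maximum, which a magnesium-free curve would misread as extra calcium. It can also weaken apparent affinity, so the net error depends on the variant. Temperature and pH affect affinity and baseline brightness too, and many GCaMPs bind more tightly at 37 °C. Repeat the curve at imaging temperature in KCl buffer at pH 7.2 with 1 mM free magnesium, and compare the zero-calcium signal with and without magnesium.
- Autofluorescence may be inflating the dim green signal. The giveaway is higher apparent calcium in weakly expressing cells, and the fix is to subtract values from untransfected cells.

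The most useful next experiment is an in situ calibration. Record the resting ratio, get the minimum with 5 to 10 µM ionomycin in calcium-free saline containing 3 to 5 mM EGTA, then get the maximum with ionomycin and 10 mM calcium, keeping about 1 mM free magnesium throughout. Wait for real plateaus, since the minimum can take ten minutes or more, and keep the solutions well buffered because GCaMP is pH sensitive. Convert using the Hill coefficient as well as the Kd, both measured with magnesium present.

If the new endpoints bring you near 80 nM, scaling, background or a raised sensor baseline was responsible. If not, measure the Kd by clamping cells at several known calcium levels with ionophore.

Fura-2 deserves the same check if it was calibrated in solution, preferably in untransfected cells, since GCaMP can contaminate its signal. Should the resting GCaMP ratio sit barely above its minimum, use Fura-2 for absolute resting values and keep the fusion for following changes.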